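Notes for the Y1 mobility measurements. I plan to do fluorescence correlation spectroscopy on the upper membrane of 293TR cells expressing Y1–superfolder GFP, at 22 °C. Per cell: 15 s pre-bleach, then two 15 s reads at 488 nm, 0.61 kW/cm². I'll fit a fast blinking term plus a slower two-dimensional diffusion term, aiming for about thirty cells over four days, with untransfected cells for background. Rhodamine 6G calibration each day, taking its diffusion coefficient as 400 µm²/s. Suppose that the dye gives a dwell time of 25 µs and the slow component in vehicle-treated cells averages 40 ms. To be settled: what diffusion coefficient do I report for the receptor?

The dwell time reflects how long a molecule takes to cross the beam, following τ = w²/4D. The dye fixes the radius: w² = 4 × 400 µm²/s × 25 µs = 0.04 µm², so w = 0.20 µm. The same radius applies to a membrane at the focus.

Could superfolder GFP blink or bleach differently enough from enhanced GFP to move the slow component? GFP blinking takes roughly tens to hundreds of microseconds, about a hundred times faster than 40 ms or more, and has its own fitted term, so even a severalfold difference would stay separate. Bleaching during transit shortens dwell times, but the two proteins have the same chromophore and broadly similar photostability, and at this low power most molecules should cross unbleached. The pre-bleach mainly removes immobile fluorescence. The choice of tag should not materially change the result.

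The receptor's coefficient is therefore D = 0.04 µm²/(4 × 0.040 s) = 0.25 µm²/s. I will calculate it per cell using that day's calibration and give the mean and its error, reporting about 0.25 µm²/s (2.5 × 10⁻⁹ cm²/s) for vehicle-treated Y1 at 22 °C.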